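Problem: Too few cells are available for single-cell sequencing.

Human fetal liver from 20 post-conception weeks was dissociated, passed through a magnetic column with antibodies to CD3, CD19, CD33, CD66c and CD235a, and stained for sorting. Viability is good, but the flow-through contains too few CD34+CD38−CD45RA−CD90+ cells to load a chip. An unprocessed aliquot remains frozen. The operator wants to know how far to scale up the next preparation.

Likely cause: The column may be retaining the cells you want. At 16–22 post-conception weeks, CD66c and CD33 each label a large share of liver CD34+ cells, potentially the majority. A cocktail based on postnatal lineage patterns can therefore remove stem cells. Scaling up would repeat that loss and could leave you sequencing an unrepresentative remainder.

Remedy:

1. Thaw the unprocessed aliquot, since the flow-through cannot show what was removed. Stain each cocktail marker in a separate channel, together with CD34, CD38, CD45RA, CD90, CD49f and a viability dye. Add CD201 and GPI-80 if there is room.
2. Use Fc block and place boundaries with fetal fluorescence-minus-one controls, even if the main peak then falls on the positive side. Run adult blood mononuclear cells for intensity comparison.
3. Apply asinh(x/cofactor), with a cofactor that leaves background as one peak. Include other donors, build a shared UMAP from equal numbers of live singlets, and check that fetal clusters draw on several donors.
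4. Display each cocktail marker over the CD34+CD38−CD45RA− region, especially where stem cell markers coincide. Verify overlap on each donor's two-parameter plots, recording intensity and percentage for continuous staining.
5. For each antibody, divide the phenotypic stem cells it would exclude by all phenotypic stem cells. This is the deciding result. Omit CD66c and CD33 unless the loss is negligible, even if that means replacing a commercial kit.
6. Recalculate input as cells required / (gate frequency × viability × CD34 purity × recovery). Use the rarest gate you need and measure marker combinations directly, because the markers may be correlated.

If the staining seems implausibly broad, review titration and unmixing and test a second clone. Support for this pattern is limited and qualitative, so remeasure when the clone, age or tissue changes. Whether the rescued CD66c-positive cells engraft requires functional testing.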